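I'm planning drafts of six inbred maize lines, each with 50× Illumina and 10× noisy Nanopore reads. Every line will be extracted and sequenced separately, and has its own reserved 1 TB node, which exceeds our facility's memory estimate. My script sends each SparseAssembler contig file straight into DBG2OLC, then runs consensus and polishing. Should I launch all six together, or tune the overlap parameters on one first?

Best answer: Memory is what most people would query, but your reserved nodes cover that.

I would look at the place where an intermediate product is reused, uninspected, as an index for matching other data. An index entry that points to many locations produces false connections, and a wrong entry produces no useful ones. Any tuning done afterwards is then fitted to those defects.

Your index is the contig file, which DBG2OLC uses to find overlaps among long reads. Maize is full of retrotransposons, whose collapsed, very deep contigs probably connect reads that don't belong together. You risk tuning on a poor input and then polishing six needlessly short, broken drafts. Evidence for the size of this effect is thin, so treat it as a suspicion in maize.

Pilot one line, and settle its contigs before its parameters. Plot depth versus length, identify the single-copy band, and keep contigs over about 300 bp lying between half and 1.5 times its central depth. Don't retreat if most contigs and roughly 40% of the bases vanish, because the assembly can still gain in both span and continuity. Run filtered and unfiltered sets with identical settings, using `LD 0` whenever the contigs change. Judge N50 and total length together, backed by BUSCO and read mapping. If filtering wins, tune on that set and launch the other five, taking each line's depth limits from its own plot.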